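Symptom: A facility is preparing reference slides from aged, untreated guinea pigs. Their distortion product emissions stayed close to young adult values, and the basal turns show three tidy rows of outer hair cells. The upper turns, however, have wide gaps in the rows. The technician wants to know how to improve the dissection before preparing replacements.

Explanation: The gaps may be real. In old mice with good hearing, emissions can persist despite the loss of half or more of the outer hair cells at the mapped location, and the apex can deteriorate while the base looks young. Evidence for that magnitude is narrow and may not extend to guinea pigs, but normal recordings are no grounds for discarding a slide.

Action:

1. Examine phalloidin and myosin VI labeling together. Torn tissue suggests handling damage, whereas a continuous surface with supporting cell scars indicates loss during life.
2. Process young ears of the same strain identically.
3. Tally inner and outer hair cells separately over 100 micrometer lengths along the entire spiral, noting distance from the apex. Include extra fields around patchy areas.
4. Compute survival as 100 × aged density / mean young density for each location.
5. Where counts and emissions disagree, recheck the frequency map and adjacent fields. Softer test tones in the remaining animals may expose a deficit.

If intact tissue still gives low counts, keep the slides and report both the cell loss and the maintained emissions.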